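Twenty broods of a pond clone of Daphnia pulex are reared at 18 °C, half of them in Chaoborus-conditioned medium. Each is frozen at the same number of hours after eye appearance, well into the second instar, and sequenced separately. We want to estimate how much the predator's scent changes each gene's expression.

Write a gene's log expression in a brood as y = a + bT + cP + noise, where T is 1 for cue and 0 for control, and P is progress toward molting. Subtracting the group means gives

expected difference = b + c × (mean P with cue − mean P without).

Fixing age does not fix P, and the second term can exceed b. A lag under cue makes a rising gene appear repressed. Sample size appears nowhere in this bias, so we must measure P.

The transcripts kkv and nvd1 climb toward premolt, so the first principal component of their variance-stabilized counts estimates it. However, a constant slope c is credible only over a short interval. We therefore locate sub-stages by overlaying both markers on a PCA of about 500 highly variable genes, and work within those where both treatments are replicated. There, a likelihood-ratio test of `~ phase + treatment` against `~ phase` tests b.

The groups must overlap in P for b to be separable. Also, b omits effects transmitted through delayed molting. Such a delay is unproven, and regressing P on T checks for it.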